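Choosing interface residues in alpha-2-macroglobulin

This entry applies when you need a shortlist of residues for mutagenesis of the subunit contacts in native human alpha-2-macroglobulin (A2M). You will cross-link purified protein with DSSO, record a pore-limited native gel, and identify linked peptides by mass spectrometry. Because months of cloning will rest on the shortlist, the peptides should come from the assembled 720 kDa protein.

Accept or reject each batch by size-exclusion chromatography (SEC) against a solvent-only control. Native A2M partly splits into dimers on pore-limited gels after DSSO treatment but elutes as a tetramer in SEC, so rejection by gel wastes usable material.

1. Incubate 0.42 µM A2M with 420 µM DSSO for one hour at room temperature. Quench with 50 mM Tris-HCl to consume the remaining reagent.
2. Process a solvent-only aliquot in parallel. It lets you distinguish effects of DSSO from faults in the protein or column.
3. Run both on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. Match the concentrations, since dissociation can depend on dilution.
4. Inspect the control. If it dissociates, correct the preparation or column conditions before judging the reaction. Replace a stock that is mostly dissociated on both gel and SEC when a known good one stays intact.
5. Inspect the treated trace, which is the deciding step. If it matches the control at the tetramer position, collect the peak without shoulders. If it tails or has extra species, keep only well-resolved intact fractions, since other assemblies could contribute misleading contacts.
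6. If only the treated tetramer is mostly lost, try less DSSO. Reject any batch that yields too little for analysis.
7. Digest the intact pool even if it still gives a dimer band, because the protein is mostly tetrameric in solution.

Is this sure to work? No. It is a workable way to recover A2M tetramer, but it has not been shown to produce better data than omitting SEC, and you must confirm recovery for each batch. It also leaves unsettled whether the dimers appear during electrophoresis or some are free beforehand, so do not cite the band as proof of a weakened interface. When enough tetramer is recovered, proceed, and build the shortlist from its cross-links.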